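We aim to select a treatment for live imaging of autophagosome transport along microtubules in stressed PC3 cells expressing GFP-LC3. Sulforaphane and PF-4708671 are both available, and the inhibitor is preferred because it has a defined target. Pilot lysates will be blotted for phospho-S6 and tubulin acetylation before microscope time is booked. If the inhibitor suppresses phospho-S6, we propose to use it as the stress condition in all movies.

Selection will turn on acetylation, because phospho-S6 suppression accompanies opposite outcomes. Unstressed PC3 cells given PF-4708671 lose tubulin acetylation and gain S6K1 Thr389 phosphorylation. Mouse embryonic fibroblasts given sulforaphane gain acetylation and lose Thr389 phosphorylation. Choosing on phospho-S6 alone could leave us filming transport on microtubules unlike those of stressed cells.

The pilot will try sulforaphane in our reporter line first, and then set it beside the inhibitor, each with a matched vehicle. Inhibitor exposure will begin at 10 µM for 3 hours, subject to adjustment. We will quantify phospho-S6 and the ratio of acetylated to total tubulin. If both treatments reduce phospho-S6 and the ratios diverge, the inhibitor will be rejected as a mimic.

Why might they differ? Dephosphorylated S6K1 may support acetylation without catalysis, and the drug may deplete that form. This is only one possibility: lost catalysis or an off-target action could lower acetylation while stress raises it by another route. Our choice is the same under either account. Stress movies will use the stressor, and inhibitor movies will be analysed separately.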